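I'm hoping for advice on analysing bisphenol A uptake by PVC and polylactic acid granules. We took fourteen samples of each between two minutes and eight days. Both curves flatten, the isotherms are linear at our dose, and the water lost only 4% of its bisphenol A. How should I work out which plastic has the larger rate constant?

Allow for the rapid uptake that occurs while diffusion layers form. A lone exponential anchored at zero can look excellent yet exaggerate k severalfold and pick the wrong plastic.

First, discard (0,0) and fit q = qe − (qe − q0)exp(−kt), estimating the intercept q0 alongside k and the plateau qe.

Use that to initialize dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero with positive parameters. Try several relaxation times τ, with r0 ≈ q0/τ. Compare these k values if the model reliably cures early misfit. If neither model is clearly better, give the range.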